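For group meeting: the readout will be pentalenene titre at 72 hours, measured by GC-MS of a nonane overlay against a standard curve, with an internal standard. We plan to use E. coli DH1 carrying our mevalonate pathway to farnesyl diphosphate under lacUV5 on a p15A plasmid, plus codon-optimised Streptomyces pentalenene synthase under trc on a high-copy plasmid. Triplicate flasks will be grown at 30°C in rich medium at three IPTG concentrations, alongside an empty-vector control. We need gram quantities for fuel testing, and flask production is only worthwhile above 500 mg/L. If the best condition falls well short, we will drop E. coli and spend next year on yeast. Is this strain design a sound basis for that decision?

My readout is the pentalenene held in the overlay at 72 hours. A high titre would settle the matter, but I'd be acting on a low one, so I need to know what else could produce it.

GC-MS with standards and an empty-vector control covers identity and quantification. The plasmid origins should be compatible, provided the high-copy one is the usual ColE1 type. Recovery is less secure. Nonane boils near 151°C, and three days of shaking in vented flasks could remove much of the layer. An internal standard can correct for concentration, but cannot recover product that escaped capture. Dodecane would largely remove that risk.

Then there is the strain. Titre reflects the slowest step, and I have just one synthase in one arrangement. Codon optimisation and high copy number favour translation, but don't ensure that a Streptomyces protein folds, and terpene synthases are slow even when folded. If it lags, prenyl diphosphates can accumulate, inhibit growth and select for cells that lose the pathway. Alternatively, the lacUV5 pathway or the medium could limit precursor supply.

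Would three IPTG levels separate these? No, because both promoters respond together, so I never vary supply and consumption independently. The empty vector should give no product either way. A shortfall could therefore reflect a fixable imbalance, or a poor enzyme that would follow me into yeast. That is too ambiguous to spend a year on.

To resolve it, I have to see what happens when consumption alone gets a substantial push. With codons and copy number already dealt with, that means giving the synthase a stronger promoter than trc while keeping the pathway under lacUV5 on p15A.

Nothing on paper says this must help, since extra expression could just produce burden or insoluble protein. The reason to expect a gain is empirical. For bacterial sesquiterpene synthases fed by a mevalonate pathway, trc can leave the last step limiting, and T7 can lift output about threefold. The track record is short and doesn't extend equally to every enzyme, but the possible gain is large enough to reverse my decision.

So my main strain will carry the synthase under T7 in DH1(DE3), which supplies the polymerase that ordinary DH1 lacks. I'll compare it with the trc construct in that host across the planned IPTG series, and the paired titres will reveal whether expression was holding us back. Since we ultimately have to recover grams of product, I'll keep the more easily removed nonane and measure the remaining overlay volume at harvest to check for evaporation. At group meeting I'll propose applying the 500 mg/L rule only after this comparison.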